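An experiment keeps moving while we wait, and its early events may leave nothing for a late assay to find. Consider bacteria that make the brown pigment pyomelanin. Its precursor can be plentiful as colour first appears, then almost vanish, probably through oxidation, while browning continues. Test a dark culture and you may decide that the precursor was never made.

Or consider zebrafish larvae replacing sensory cells after a day in gentamicin. Add a label for new DNA once the drug is removed, and you may see no extra labelled cells despite good regrowth. The copying probably happened before the label arrived. The mechanisms differ, but each conspicuous result outlasts the step we wanted to catch.

Now try this one.

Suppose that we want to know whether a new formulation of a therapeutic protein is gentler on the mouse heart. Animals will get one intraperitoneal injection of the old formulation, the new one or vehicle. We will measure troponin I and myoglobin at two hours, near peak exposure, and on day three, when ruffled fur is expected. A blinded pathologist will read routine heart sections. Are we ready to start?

Look at the gap between those bleeds. An entire rise and fall could fit inside it. The ruffled mouse is our dark culture or our regrown tissue, and marker release is the passing step. At two hours, damage may not have begun. By day three the markers can be back to normal, probably because release has slowed, although the heart is still injured. Two very different formulations could look equally harmless.

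So bleed while the mice still look healthy, when markers can be high. Schedule about 24 hours and again 48, with 6–8 hours if you can, and matched vehicle controls throughout. The evidence is mixed: troponin may fall after 36 hours or stay clearly raised at 48, so check the course with the old formulation first. And because your pathologist may see nothing even when troponin is high, reserve glutaraldehyde-fixed tissue for electron microscopy.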